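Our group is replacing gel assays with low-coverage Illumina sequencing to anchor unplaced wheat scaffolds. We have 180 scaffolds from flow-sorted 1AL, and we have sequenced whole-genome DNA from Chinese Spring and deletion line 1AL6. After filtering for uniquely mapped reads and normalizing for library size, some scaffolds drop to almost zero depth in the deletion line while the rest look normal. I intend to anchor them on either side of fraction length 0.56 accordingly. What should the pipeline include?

It needs two more deletion lines, because normal depth in 1AL6 does not establish a proximal position. This stock retains some sequences from the distal 0.61–1.00 bin. Reads align to their scaffold regardless of where the DNA sat in the plant, so sequencing has the same blind spot as PCR. Greater depth and replicate libraries will not remove it.

1. Sequence 1AL1 (0.17) and 1AL3 (0.61) with the same protocol. Confirm arm assignments with nullisomic or ditelosomic DNA, and keep your filter against reads from 1B and 1D.
2. Divide each scaffold's normalized depth by its Chinese Spring depth. Call ratios near one present and those near zero absent, leaving ambiguous values uncalled. Include several known distal loci spread along the region.
3. Order the lines as 1AL1, 1AL6, 1AL3 and test for nested losses. A scaffold absent from a line that keeps more of the arm must be absent from every line that keeps less. Look especially for presence in 1AL6 with absence in 1AL3.
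4. If a line reproducibly breaks that order at several loci, remove its breakpoint from the pipeline and review its records. Line 1AL6 also carries a 2BS deletion. Translocation of 1AL material to another chromosome is a proposed explanation for its behavior, but is unconfirmed.
5. Anchor from the consistent lines. Presence in both 1AL1 and 1AL3 gives centromere to 0.17, presence in 1AL3 alone gives 0.17–0.61, and absence from both gives 0.61–1.00.
6. Check for broad agreement with linkage positions or syntenic gene order.

While you wait, label covered scaffolds "1AL, bin unresolved". Those without coverage are probably distal, but do not join them into one block, since they may be widely scattered.

The evidence on this line is thin, with no established error rate or information on other seed lots. Step 3 shows how your own material behaves.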